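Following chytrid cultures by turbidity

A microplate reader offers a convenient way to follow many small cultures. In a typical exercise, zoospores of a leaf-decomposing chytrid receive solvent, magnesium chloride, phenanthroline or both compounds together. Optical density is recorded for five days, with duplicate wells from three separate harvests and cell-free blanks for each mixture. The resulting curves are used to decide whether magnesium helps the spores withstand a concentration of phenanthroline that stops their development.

Read the plate at the end of exposure, replace the liquid with plain medium, and read it again about four days later. Turbidity rises when spores build biomass, so both dead and arrested spores give flat curves. Even continuous readings can miss protection while the chelator remains present.

Exchange the medium identically in all wells, omitting both phenanthroline and supplementary magnesium. Centrifuge gently to retain unattached spores, and check under a microscope that they remain. At the final reading, confirm that any cloudiness comes from developing sporangia.

Using blank-corrected values, calculate at both times:

protection = OD(magnesium plus chelator) − OD(chelator alone).

Estimate uncertainty with harvests as the independent replicates. A positive value during exposure indicates supported growth, whereas one arising only afterwards indicates preserved ability to recover. If both groups rebound equally, raise the chelator dose. If neither does, reduce the dose or duration.

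Delayed protection may be partial, and its generality across species is uncertain, so establish suitable conditions for each isolate. Rescue alone does not identify the chelator's target.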